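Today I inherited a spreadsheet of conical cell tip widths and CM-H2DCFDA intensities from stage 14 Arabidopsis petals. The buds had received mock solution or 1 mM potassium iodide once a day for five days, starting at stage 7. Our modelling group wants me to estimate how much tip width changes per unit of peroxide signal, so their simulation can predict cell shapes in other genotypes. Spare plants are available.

A quick fit would load the entire width change onto peroxide and carry that assumption into every prediction. Repeated iodide dosing also drives up the superoxide signal in mature petals. I probably have two inputs changing together, with only one in the spreadsheet. Since not every lab sees the same response, I need to measure the missing one here.

First, I will repeat the dosing with mock, iodide and 5 mM n-propyl gallate groups, the last to confirm that scavenging superoxide dims its stain. At stage 14, I will record widths and share sibling petals between two solutions in 50 mM phosphate at pH 7.4.

The superoxide set gets 30 minutes in 40 µM dihydroethidium (DHE), with excitation at 514 nm and emission at 520–600 nm. The peroxide set gets 30 minutes in 10 µM CM-H2DCFDA and three rinses, with excitation at 488 nm and emission at 500–570 nm.

Clipped pixels would shrink the very rise I want to measure, so iodide petals will determine the DHE gain. Mock petals will determine the other gain. After checking all groups, I will freeze the settings and image the mid-blade on the adaxial side.

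For each dye, I will compute R = (treated − background)/(mock − background). With iodide, I expect R above one for DHE and below one for CM-H2DCFDA. I cannot borrow a value for the rise, which rests on images alone, and these imperfectly specific dyes will not give concentrations.

If both ratios shift, this comparison cannot yield a peroxide-only coefficient. I could add increasing gallate to the iodide until DHE returns to mock and measure widths there, although that approach is untested and overshooting could itself widen tips. Meanwhile, the modellers will get both ratios and a note that either species, or both, could account for the widening.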